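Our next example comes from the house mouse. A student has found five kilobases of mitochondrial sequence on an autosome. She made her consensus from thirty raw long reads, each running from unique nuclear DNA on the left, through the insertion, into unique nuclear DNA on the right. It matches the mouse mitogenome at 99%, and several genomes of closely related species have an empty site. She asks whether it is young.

When would we distrust that number? We would hesitate if mitochondrial reads could have entered the consensus, since they can apparently overwrite an old insertion and make it look new. Then we would compare identities across independent assemblies. But look at what she used. Every read carries both nuclear flanks, so every base came from that chromosome. The 99% stands, and the empty sites agree with it. She should call the insertion young and estimate its age in the ordinary way, giving a range.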